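When you compare seizure susceptibility by raising a stimulus until each animal responds, non-responders need not have high thresholds. In adult Drosophila given electrical brain stimulation, few flies with pan-neuronal knockdown of the endocytic protein AP-2µ seize on a ladder from 5 to 30 V, yet most seize on one from 20 to 30 V. They look more resistant than controls only with the low start. Scoring those non-responders as having thresholds above 30 V would probably overestimate the genotype's threshold.

The schedule is the likely reason for this gap, though not an established one, and running both ladders side by side will settle it. The low start adds three weak trains, about 15 minutes mounted and more giant fiber monitoring pulses (10 V every 2 s), and any of these could matter. One possible explanation is that repeated stimulation depletes synaptic vesicles. Another is that the preparation runs down during the extra time.

Randomly split each genotype and its matched control between two ladders in the same sessions. Give one group 5, 10, 15, 20, 25 and 30 V, and the other 20, 25 and 30 V, with five minutes between trains. Compare the fraction seizing by 30 V, which should match across ladders if thresholds are fixed. Report first-seizure voltage separately, for low-start responders only.

If more flies seize with the high start and you need to know why, add a group that waits 15 minutes with monitoring on before starting at 20 V. If it seizes readily, the weak trains are implicated. If it does not, time mounted or monitoring is enough to suppress seizures.

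The gap varies by genotype, so a control cannot stand in for a mutant. The knockdown's GFP-expressing control shows a smaller gap in the same direction, whereas the AP-2µ R168W point mutant seizes roughly half the time on either ladder. Check first in other lines, including controls, and don't assume that the gap carries over to longer rests or ladders without continuous monitoring.

A single ascending ladder is still right for measuring the fraction seizing where the schedules agree, as they do in Canton-S and w1118. Giving each fly just one train at a fixed time soon after mounting also permits direct comparison, because there is no ladder history.

Before calling a genotype resistant, run fresh flies and matched controls on both ladders side by side. If more seize with the high start, report the result as dependent on the schedule, and do not assign high thresholds to the low-start non-responders.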